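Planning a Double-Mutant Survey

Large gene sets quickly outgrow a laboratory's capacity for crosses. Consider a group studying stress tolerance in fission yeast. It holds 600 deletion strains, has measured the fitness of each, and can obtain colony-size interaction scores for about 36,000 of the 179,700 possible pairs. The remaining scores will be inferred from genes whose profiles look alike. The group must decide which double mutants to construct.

Two profiles can be compared only where both contain measurements. Under random scattering, this overlap shrinks with the square of coverage, leaving 600 × 0.2² = 24 partners and probably making matches unreliable. At half coverage or below, therefore, favor complete profiles for a randomly drawn panel. Crossing 60 genes with all others, including one another, takes 34,170 crosses and provides 60 common partners. Use the remainder for held-out validation pairs outside the panel. Panels do not win everywhere, so first mask a comparable dense map both ways, if one exists.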